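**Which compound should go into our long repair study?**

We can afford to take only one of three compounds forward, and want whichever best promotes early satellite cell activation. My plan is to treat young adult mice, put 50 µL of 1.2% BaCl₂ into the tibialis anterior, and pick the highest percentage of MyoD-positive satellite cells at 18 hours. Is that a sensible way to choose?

**Best answer:** Run the screen with 10 µL. Your 50 µL injection leaves far fewer detectable satellite cells at that hour, so the winner would be picked from a small leftover population, and percentages would conceal this. The smaller injection keeps more, although it still costs roughly half. Add uninjured controls and tabulate cell numbers as well as percentages. Look at several levels and tally undamaged patches separately, or uneven injury could pass for a drug effect. Rank the compounds within damaged areas, and save 50 µL for the month-long repair study.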